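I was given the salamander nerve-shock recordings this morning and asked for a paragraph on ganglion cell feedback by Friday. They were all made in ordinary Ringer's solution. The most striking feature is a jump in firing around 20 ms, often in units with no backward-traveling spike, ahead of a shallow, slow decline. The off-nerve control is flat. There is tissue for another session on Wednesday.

Early excitation can survive gap-junction blockade that abolishes later suppression, so my jump need not be feedback. Shocking the nerve might change intrinsic excitability, which neither missing antidromic spikes nor my flat control excludes.

On Wednesday I will record identical units before and during 100 µM meclofenamic acid, testing each phase against baseline. If only the decline vanishes, the drug worked, and the decline becomes my feedback evidence. I will call an intrinsic jump merely plausible, since support is scant and incomplete block, excitatory synapses and efferents could also explain it.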